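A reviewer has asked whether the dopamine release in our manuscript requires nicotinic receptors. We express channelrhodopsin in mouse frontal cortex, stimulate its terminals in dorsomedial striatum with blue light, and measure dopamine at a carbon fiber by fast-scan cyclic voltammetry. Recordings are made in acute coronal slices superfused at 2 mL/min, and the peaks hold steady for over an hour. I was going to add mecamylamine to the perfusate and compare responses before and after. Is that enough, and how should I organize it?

Most people would begin by washing the antagonist into the bath, and that is the right choice for you.

Delivery becomes a concern when mecamylamine is injected systemically into a living mouse. There, even 10 mg/kg can spare dopamine evoked by optogenetic stimulation of cortical terminals, so the drug needs to be infused at the recording site. Your slices are superfused, which already puts a known concentration directly onto the tissue you measure. You can proceed with an ordinary wash-in.

1. Let the slice equilibrate, position the electrode, and choose a light intensity that gives a reproducible peak. Keep the light, temperature and flow constant from then on.
2. Stimulate at your usual interval, leaving a few minutes for release to recover. Collect at least three consecutive stable responses as the baseline.
3. Switch to the same oxygenated solution containing mecamylamine. A concentration of 10 µM is a conventional starting point.
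4. Continue stimulating on schedule until the response levels off. Allow about 15 to 20 minutes, plus the time the solution takes to clear your tubing.
5. Interleave control slices that undergo the same switch with vehicle alone. These will measure rundown more reliably than a washout, because mecamylamine reverses slowly.
6. Confirm from the voltammograms that the signal is dopamine, and average the last three peaks in each period. Percent remaining is 100 × mean peak in drug / mean baseline peak.
7. Compare drug and vehicle slices from several mice, accounting for slices that came from the same animal.

A fall clearly greater than the vehicle drift supports nicotinic dependence. If the reviewer wants further assurance about specificity, repeat the experiment in fresh slices with a different nicotinic antagonist, such as DHβE at 1 µM. State in your reply that the conclusion applies to release in striatal slices.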